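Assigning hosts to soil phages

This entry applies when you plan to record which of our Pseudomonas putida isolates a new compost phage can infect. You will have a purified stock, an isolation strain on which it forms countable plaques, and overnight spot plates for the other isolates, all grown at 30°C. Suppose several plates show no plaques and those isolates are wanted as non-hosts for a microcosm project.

Check those isolates in broth. Lawns miss hosts of some Acinetobacter baumannii phages. That finding may not carry over to P. putida, but if it does, your supposed non-hosts could amplify the phage.

1. Seed triplicate 6 ml LB cultures with 60 µl of overnight cells and 10^4 plaque-forming units (PFU)/ml. Replicates help expose stray mutants or contaminants.
2. Include phage alone to measure persistence, cells alone to reveal resident phages, and phage with the isolation strain to prove the assay works.
3. Shake at 180 rpm for three days, diluting 1:100 daily, so that unreplicated phage falls to about 1 PFU/ml at most. Use these isolates' usual 30°C in place of the 37°C used for Acinetobacter.
4. Filter out the cells and titrate on the isolation strain, because it displays plaques reliably.
5. Score replication if titres far exceed carryover and the phage-only control, and cells alone yield nothing. Measure growth separately if suppression matters, because titres cannot show it.
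6. Release an isolate to the project when the phage disappears with it but thrives on the isolation strain.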